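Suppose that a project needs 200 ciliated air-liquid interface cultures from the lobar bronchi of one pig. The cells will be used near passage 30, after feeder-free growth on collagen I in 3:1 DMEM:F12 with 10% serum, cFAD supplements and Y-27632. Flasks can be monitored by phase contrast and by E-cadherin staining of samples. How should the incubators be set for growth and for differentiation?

Begin by noticing that the available checks show components in place, without asking them to work. Such checks overrate any system whose failure lies further along. In neurons, for example, an optical signal of association between two vesicle-fusion proteins persists at synapses even when cutting a third has stopped all transmitter release.

Likewise, a neat sheet with E-cadherin at its junctions need not survive differentiation. Ambient oxygen, the natural choice for airway cells, would pass both checks throughout expansion. Yet by passage 30 it yields cells that almost always lift off within about two weeks at the interface, whether differentiated in low or ambient oxygen. The reason is unknown, and nearly all 200 cultures could be lost.

Set the two phases separately. Expand from isolation at 2% O₂ and 5% CO₂ with 10 µM Y-27632. Seed 200,000 cells/cm², allow two to four days for confluence, then feed from below at ambient oxygen, still with inhibitor. Commit the full batch only after late-passage pilots have held their resistance for three weeks and stained for cilia.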